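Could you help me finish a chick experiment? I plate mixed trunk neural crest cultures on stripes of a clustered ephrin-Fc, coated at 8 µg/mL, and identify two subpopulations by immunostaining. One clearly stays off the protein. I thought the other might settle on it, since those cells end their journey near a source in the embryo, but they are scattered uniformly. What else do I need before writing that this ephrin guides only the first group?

Most people would first add replicates at 8 µg/mL, trusting the repelled cells as a positive control. Those cells only establish that the coating suffices for their own repulsion. Stopping their neighbors could require considerably more.

1. Put your effort into a series reaching at least 40 µg/mL, five times your present dose, with 8 µg/mL run alongside. The clustering antibody need not rise proportionally.
2. Give every dose an Fc-only control with the same molarity and antibody concentration.
3. For each subpopulation, measure somata per unit area on and off the stripes, and compute D_on/(D_on + D_off). Look for the second group rising above 0.5 while its control stays there.
4. If it remains uniform, compare a signal downstream of its receptor on and off the stripes. A difference argues for trying more protein.
5. If it accumulates, use time-lapse imaging to see whether the cells actually halt.

Fivefold is a lightly supported starting point borrowed from mouse neurons. Some stop responses need no extra protein, so let your chick titration determine what you write.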